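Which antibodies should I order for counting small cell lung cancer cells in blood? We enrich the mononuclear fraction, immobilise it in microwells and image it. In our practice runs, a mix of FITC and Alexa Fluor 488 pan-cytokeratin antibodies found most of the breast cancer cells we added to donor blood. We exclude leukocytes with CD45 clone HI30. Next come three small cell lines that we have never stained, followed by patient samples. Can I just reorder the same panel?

I would change it. Small cell lung cancer can carry very little cytokeratin, and a cocktail of direct conjugates can miss about nine in ten such cells. Recognising more isoforms does not ensure enough brightness when the protein is scarce. A bright breast line will never show you this loss.

Use unlabelled primaries and a bright secondary, so that several fluorescent antibodies collect on each primary. You must also replace HI30. Like the cytokeratin primaries below, it is mouse IgG1, so the secondary would turn your leukocytes green. Buy the IgG2a clone 5B1 and an IgG1-specific secondary, since a general anti-mouse reagent would bind both subclasses.

1. Immobilise, fix and permeabilise the cells. Stain at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block.
2. Add unlabelled CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes. Wash three times.
3. Add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE 5B1 at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes. Wash three times.
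4. Image and count nucleated, cytokeratin-positive, CD45-negative cells. Set concentrations, exposures and thresholds with your dimmest line, unspiked donor cells and a control lacking the cytokeratin primaries.
5. Spike about 10, 100 and 1,000 cells of each line in replicate. Calculate percentage recovery as 100 × detected / spiked, and check linearity.
6. If recovery is poor, stain matched aliquots directly and indirectly, counting cells beforehand to separate faint cells from lost ones.

You may still miss a quarter to a half of weakly expressing cells. Enrichment loses some, and cells without cytokeratin stay invisible. The evidence is limited to cultured cells and supports the recipe as a whole, so establish your own recovery before interpreting patient counts.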